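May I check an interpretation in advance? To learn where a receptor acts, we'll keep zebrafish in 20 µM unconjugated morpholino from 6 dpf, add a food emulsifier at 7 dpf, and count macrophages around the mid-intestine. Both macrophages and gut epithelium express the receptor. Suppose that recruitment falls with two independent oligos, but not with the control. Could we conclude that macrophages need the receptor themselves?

You would be assigning an effect to one cell type after offering the reagent to the whole animal. A molecule that enters cells poorly tends to act where intake is greatest, because copious drinking can offset inefficient release from vesicles.

Here the drinkers are the specialised mid-intestinal enterocytes, and uptake isn't seen in macrophages. Your result would point to an epithelial requirement, so you would be crediting the wrong cell.

This soak, begun 24 hours before the challenge and maintained through it, gives partial, useful knockdown confined to those enterocytes. Verify that with fluorescein-tagged oligo and flow cytometry, which should show label in cytokeratin-positive cells and none in macrophages. Measure knockdown in the labelled cells, and use fluorescent microspheres in food to exclude altered intake. Then report a role in the epithelium, leaving any role in macrophages untested.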